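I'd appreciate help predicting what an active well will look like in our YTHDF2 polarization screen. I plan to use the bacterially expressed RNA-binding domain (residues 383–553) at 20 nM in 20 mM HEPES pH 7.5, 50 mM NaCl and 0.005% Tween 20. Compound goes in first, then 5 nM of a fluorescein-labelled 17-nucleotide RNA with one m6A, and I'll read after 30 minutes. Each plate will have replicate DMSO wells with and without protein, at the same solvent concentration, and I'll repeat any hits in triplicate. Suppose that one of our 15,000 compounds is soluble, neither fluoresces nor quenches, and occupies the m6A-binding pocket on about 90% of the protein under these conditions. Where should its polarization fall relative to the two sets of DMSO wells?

A true pocket binder could be missed, despite well-separated DMSO controls, if the protein held the probe by some other means. Those controls establish that binding occurs, but do not show that it depends on m6A. The YTH domain has a basic RNA-binding surface, 50 mM NaCl favours electrostatic contacts, and fluorescein can stick to proteins.

To hide the compound, however, those contacts would have to retain most of the bound probe at only 20 nM protein with the pocket blocked. Recognition of m6A by the aromatic cage typically improves affinity by roughly an order of magnitude or more, and incidental dye binding is usually much weaker still, especially with detergent present. Such contacts are therefore likely to leave a small residual signal without abolishing the response. Competition with unlabelled methylated and unmethylated RNA would confirm this before screening.

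The other possible misreading is to assume that 90% occupancy must remove exactly 90% of the signal. Blocking that fraction leaves about 2 nM protein available to 5 nM probe. For an illustrative dissociation constant of 20 nM, the bound fraction falls from about 47% to about 8%, leaving roughly a sixth of the control window. At 5 nM, roughly a quarter remains, and with weaker binding the remainder approaches a tenth. Tenfold weaker binding of RNA to the blocked protein could add roughly another 15 percentage points in the 20 nM example. None of these cases would make the well look inactive.

The compound's polarization should therefore fall well below the DMSO wells with protein and slightly above those without it. A rough expectation is 10 to 30% of the way up from the protein-free baseline, equivalent to 70 to 90% inhibition, with total fluorescence within the range of the controls.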